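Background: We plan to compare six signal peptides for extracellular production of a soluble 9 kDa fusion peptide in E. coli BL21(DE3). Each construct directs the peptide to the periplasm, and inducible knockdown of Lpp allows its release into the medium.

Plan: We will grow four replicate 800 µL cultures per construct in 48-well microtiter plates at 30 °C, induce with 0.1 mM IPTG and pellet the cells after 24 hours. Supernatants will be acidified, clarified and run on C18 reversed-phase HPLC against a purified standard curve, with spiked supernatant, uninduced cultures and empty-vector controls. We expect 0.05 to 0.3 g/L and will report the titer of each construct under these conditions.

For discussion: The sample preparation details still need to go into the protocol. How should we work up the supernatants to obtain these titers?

At 0.05 to 0.3 g/L, a 20 µL injection carries 1 to 6 µg of peptide, which should be comfortable for UV detection at 214 nm. We therefore have no need to concentrate the samples, and precipitating the peptide or passing it through a cartridge would mostly add opportunities to lose it.

Knocking down Lpp will release other periplasmic proteins and some membrane material along with our product. These could foul the column or overlap the peak, but acidification and centrifugation should remove part of that load, and the gradient should separate much of the rest. Our empty-vector and uninduced cultures will help show whether anything else elutes in the same place. The peptide might also come down with host proteins when we add acid. That seems unlikely to be serious for a small, soluble peptide, and supernatant spiked before acidification will measure any such loss.

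Some peptide may remain in the periplasm, and some may reach the medium through lysis. Those possibilities would matter if we were claiming to measure export efficiency, but we are reporting how much accumulates in the medium under stated conditions, so neither calls for a different workup. Proteolysis after harvest should be limited if we keep the samples cold and acidify promptly. We can be fairly confident that the simple preparation already planned is the right one.

We should go ahead by pelleting the cells at about 4,000 × g for 15 minutes at 4 °C and moving 450 µL of each supernatant into a low-binding tube. We then add 50 µL of 5% trifluoroacetic acid, mix, leave on ice for ten minutes and spin at 16,000 × g for ten minutes. The clear liquid goes into vials in a cooled autosampler, alongside standards prepared at the same acid concentration. Multiplying the measured concentration by 1.11 corrects for the added acid and gives the titer of each culture.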